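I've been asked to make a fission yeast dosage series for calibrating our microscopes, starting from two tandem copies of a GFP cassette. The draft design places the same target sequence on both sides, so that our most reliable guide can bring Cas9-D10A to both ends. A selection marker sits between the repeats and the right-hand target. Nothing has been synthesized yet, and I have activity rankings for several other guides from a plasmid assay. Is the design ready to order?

Using one guide is tidy, but it risks giving me two strong nicks, which can underperform or leave the cassette stuck at two copies. I want the ends nicked unequally. I'll keep the reliable target on the left and order versions with a different target on the right, one moderate and one weak.

The marker complicates my labels. Extra distance from the array may weaken a guide, so the plasmid ranking is only a shortlist. I'll measure each guide alone in the finished cassette, aiming initially for a partner with a third to half of the left guide's rate. If the right guide does almost nothing alone, I'll still test the pair, since it could multiply the left one's effect.

For each version I need both singles, the pair and no guide, induced in triplicate for about three days. I'll divide the qPCR copy gain by generations elapsed and take the highest rate.

I'm extrapolating from sparse budding yeast evidence, so those comparisons must decide whether this works in fission yeast.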